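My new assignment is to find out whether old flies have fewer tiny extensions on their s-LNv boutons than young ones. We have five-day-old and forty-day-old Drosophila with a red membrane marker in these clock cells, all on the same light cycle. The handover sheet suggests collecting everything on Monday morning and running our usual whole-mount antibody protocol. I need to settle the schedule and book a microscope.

That protocol would erase what I am counting. The abundant thin filopodia on s-LNv boutons are lost during fixation, however intact the arbor appears, so the ages could look falsely alike. Instead I will dissect one brain at a time in saline and image its own fluorescence straight away, unfixed, aiming for roughly a quarter of an hour. That means booking several mornings and alternating ages at the same circadian time. Membrane markers and temperature may influence remodelling too, so marker, copy number and temperature stay identical. I will count blind.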